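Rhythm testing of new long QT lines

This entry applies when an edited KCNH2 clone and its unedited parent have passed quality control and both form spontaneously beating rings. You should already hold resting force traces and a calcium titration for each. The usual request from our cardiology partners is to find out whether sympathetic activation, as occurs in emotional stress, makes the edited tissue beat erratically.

1. Fuse variant-carrying sympathetic organoids to the rings, joining day-40 organoids and four-week muscle for six weeks. KCNH2 variants can make neurons hyperexcitable, which bath isoprenaline cannot reveal. It may actually regularize mutant beating.
2. Include all-parental tissues, all-edited tissues and parental muscle with edited neurons, because the mixed pairing exposes the nerves' own contribution.
3. Take a baseline at calcium giving half-maximal force, then add 100 nM atropine, since the organoids include cholinergic cells.
4. Activate the neurons with 30 µM nicotine and score the first 30 seconds, as the effect can be brief. Compare interbeat-interval standard deviation against baseline and between groups, inspecting for extra beats.
5. Check that controls accelerate and that 1 µM propranolol reverses this, which demonstrates coupling. Budget for about a third not responding, and report them.
6. Pretreat edited tissues with propranolol too, but never exclude a neuronal trigger because irregularity persists. It can resist beta-blockade.
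7. Run 1 µM isoprenaline separately and nicotine on neuron-free rings for every clone, because evidence across variants and backgrounds is sparse.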